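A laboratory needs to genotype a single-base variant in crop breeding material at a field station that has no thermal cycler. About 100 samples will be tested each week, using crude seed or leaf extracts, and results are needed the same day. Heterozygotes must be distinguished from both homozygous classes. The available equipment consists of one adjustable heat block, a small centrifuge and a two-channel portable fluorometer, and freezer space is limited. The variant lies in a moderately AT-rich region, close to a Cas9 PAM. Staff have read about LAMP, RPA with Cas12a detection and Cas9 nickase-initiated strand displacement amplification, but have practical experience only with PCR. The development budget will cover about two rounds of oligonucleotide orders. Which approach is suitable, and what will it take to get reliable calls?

RPA with Cas12a detection is the best fit, because it tolerates crude extracts and gives calls in about an hour. LAMP is harder to design in AT-rich sequence, and nickase SDA needs too much development despite the nearby PAM.

1. Find a Cas12a TTTV PAM that places the variant within the first six spacer bases, or introduce one through a primer.
2. First order three primer pairs giving 100 to 200 bp products, two guides per allele and a quenched reporter. Reserve the second order for guides with a deliberate extra mismatch.
3. Dilute neutralised alkaline extracts about tenfold and amplify for 20 minutes at 39 °C. Lyophilised reagents ease storage.
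4. Add 2 µL to each of two 20 µL detection reactions, one per allele, since Cas12a cuts reporters indiscriminately. Start with 50 nM Cas12a and guide and 500 nM reporter, reading after 10 to 30 minutes at 37 °C, before the plateau.
5. Set signal ratio thresholds using about ten known samples per genotype, then validate blind. Include all three genotypes and a blank in every run, and repeat weak or borderline samples.

Open amplified tubes well away from setup, because carryover creates false heterozygotes. If discrimination stays poor, a portable cycler with KASP suits the staff's experience, provided the fluorometer reads FAM and HEX.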